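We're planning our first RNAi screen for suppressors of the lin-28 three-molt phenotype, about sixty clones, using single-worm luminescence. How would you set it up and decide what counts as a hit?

I would screen for restoration of a fourth molt, using about 16 worms per clone across three 384-well plates.

- Put single embryos in S-basal with 100 µM luciferin and IPTG-induced HT115 at about OD600 0.9. Read every 10 minutes at 20°C for at least 72 hours.
- Randomise positions, with mutant and wild-type empty-vector controls on every plate.
- Pilot lin-46 RNAi as a positive control, since its loss suppresses lin-28. If knockdown is weak, start feeding in the parents.

Score blind, counting deaths and arrests separately. A steep rise replacing dip four can mark failed pharyngeal cuticle shedding, so counting only dips can miss suppressors. Recover those worms from their wells and check head and vulva by DIC. Confirmed shedding failure counts as partial suppression.

Tally completed and attempted fourth molts separately. If their combined background is below 5%, shortlist clones reaching about 25%. Call a hit when it beats empty vector in two fresh repeats, then sequence the insert and check seam cells and alae timing, because an extra molt need not mean restored cell fates.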